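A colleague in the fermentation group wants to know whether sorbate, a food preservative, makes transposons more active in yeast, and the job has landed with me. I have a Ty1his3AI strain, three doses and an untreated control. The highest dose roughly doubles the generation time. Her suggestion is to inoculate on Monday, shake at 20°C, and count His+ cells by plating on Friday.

What state will each flask be in on Friday? The control will probably be stationary, while the top dose may still be exponential. That alone could make sorbate look like an activator, because apparent rates can drop roughly sixfold by early stationary phase. Waiting for everything to saturate won't rescue me, since a treatment's effect in growing cells can disappear in stationary ones.

So each dose needs its own harvest time. I'll run growth curves, pick a density that is clearly exponential at every dose, and inoculate independent cultures at 5,000 cells/mL from 30°C starters. With a target of 10⁷ cells/mL, I can plan on the lag plus eleven doubling times, then let measured density decide.

I'll spread cells on selective and rich plates immediately. An overnight recovery without sorbate is tempting, but those divisions would erode the His+ fraction.

I don't know how large these effects are under sorbate. I'll confirm matched doublings from viable counts and repeat at another exponential density before telling her anything.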